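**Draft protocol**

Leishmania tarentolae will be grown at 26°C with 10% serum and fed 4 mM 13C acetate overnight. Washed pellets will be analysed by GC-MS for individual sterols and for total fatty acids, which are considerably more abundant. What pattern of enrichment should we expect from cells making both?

**Comments**

One readout spans a large mixture of which little may be new. Unchanging ingredients flatten an average, as when persistent touch ratings, pooled with ownership ratings, obscure the weakening of a rubber-hand illusion. Here, pre-existing and serum fatty acids could make an active pathway appear idle.

Pool size alone would favour clearer labelling of sterols, but some Leishmania build theirs largely from leucine, so both classes could label weakly, or the pattern could reverse. In serum-grown procyclic trypanosomes, fatty acids remain at 13C background despite receiving about as much acetate as sterols, probably through dilution. Check whether your species does this too.

1. Give a parallel 5 ml culture 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours.
2. Transesterify the lipids, separate them by thin-layer chromatography and count the bands. Hidden synthesis should appear as radioactive methyl esters.
3. Report flat 13C values as below detection.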